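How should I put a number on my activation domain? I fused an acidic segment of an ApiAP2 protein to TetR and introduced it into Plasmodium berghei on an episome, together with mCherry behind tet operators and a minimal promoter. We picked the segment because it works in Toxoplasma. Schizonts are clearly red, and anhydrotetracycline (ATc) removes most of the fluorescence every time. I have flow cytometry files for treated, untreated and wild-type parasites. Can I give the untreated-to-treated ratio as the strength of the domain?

That ratio could make an inactive segment look strong. In *P. berghei*, TetR can drive a tet-operator reporter with nothing attached, and ATc removes that signal too. Neither repetition nor success in *Toxoplasma* tells you what your segment adds.

Above all, you need a TetR-only line. Integrate it and your fusion as single copies with the same locus, promoters and reporter, since episome numbers vary. Confirm similar protein levels, and include an operator-free fusion line and a constitutive reporter. A scrambled segment is no substitute, because scrambles can activate.

Measure schizonts gated on DNA content, with and without ATc. From the untreated means, calculate:

Fold activation = (fusion − wild type) / (TetR-only − wild type).

If the denominator is near zero, give fusion minus TetR-only. Claim activity only if the fusion significantly exceeds TetR-only across independent experiments. If they are comparable, report no detectable contribution. The baseline is known from just one reporter design, so yours may differ.

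For now, write that expression is ATc-repressible and the segment's contribution is undetermined.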